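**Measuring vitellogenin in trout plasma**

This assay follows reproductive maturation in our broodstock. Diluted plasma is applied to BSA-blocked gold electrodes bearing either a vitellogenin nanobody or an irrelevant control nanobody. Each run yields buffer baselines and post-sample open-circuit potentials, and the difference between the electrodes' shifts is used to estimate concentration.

1. Immobilize nanobodies with 0.1% BSA present, then wash with coupling buffer and 1× PBS to remove loose material.
2. **Refrigerate all electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS.** Otherwise, plasma proteins may raise the control's potential even though they wash off. Buffer blanks miss this error, and subtraction carries it into the result.
3. Wash with 1× PBS and equilibrate in blank sample buffer for 15 minutes at room temperature, to mimic sample handling.
4. Wash and read baselines in 0.001× PBS, which reduces charge screening.
5. Allow samples 15 minutes at physiological ionic strength for binding, then wash and read likewise.
6. Challenge spare soaked and unsoaked controls with every standard and vitellogenin-free plasma, because the recipe has little validation. Individually plotted, soaked controls must stay within blank scatter, while sensors must respond to target alone.
7. Set detection three standard deviations past the protein-exposed control mean, toward binding, to allow for residual responses.
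8. Screen other dilute protein blockers if lysozyme interferes, since its positive charge may attract acidic analytes.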